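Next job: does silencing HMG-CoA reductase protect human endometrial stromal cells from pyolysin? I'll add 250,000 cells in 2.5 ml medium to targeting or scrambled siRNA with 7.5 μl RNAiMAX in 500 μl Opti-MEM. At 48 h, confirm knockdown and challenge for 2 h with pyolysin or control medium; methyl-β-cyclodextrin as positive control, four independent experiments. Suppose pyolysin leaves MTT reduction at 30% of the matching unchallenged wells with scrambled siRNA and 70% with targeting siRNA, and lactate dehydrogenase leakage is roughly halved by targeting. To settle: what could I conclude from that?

The first consideration is whether transfection itself distorts the readouts. Cationic lipid can stress cells and disturb membranes, but both groups receive the same amount, and 7.5 μl in 3 ml is an ordinary dose, given 48 h before challenge. To create a gap between 30% and 70%, it would have to act very differently with the two siRNAs. Any background death or leakage would also appear in the unchallenged wells. It might shift the sensitivity of both groups, but it is an unlikely source of the difference.

A second possibility is that knockdown slows growth or alters metabolism. Fewer cells would release less lactate dehydrogenase, and MTT reduction per cell could change. However, each MTT value is relative to its own unchallenged wells, which largely removes these effects, and having fewer cells would not ordinarily make each more resistant to the same dose. The two readouts also agree in size: the loss of MTT signal falls from 70% to 30%, a ratio of about 0.43, which fits roughly halved leakage. A substantial difference in cell number would be visible in the unchallenged values.

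Finally, an siRNA can affect unintended transcripts, which a scrambled sequence cannot exclude. An accidental effect this large, in just the direction predicted for a cholesterol-dependent pore former, is less likely than the intended action. A second targeting sequence would strengthen the attribution.

With knockdown confirmed and the cyclodextrin control working, the result supports the conclusion that silencing HMG-CoA reductase partially protects these human endometrial stromal cells against a 2 h pyolysin challenge at this dose, preserving metabolic viability and reducing membrane damage. Less accessible membrane cholesterol is the likeliest explanation, although establishing that mechanism would require cholesterol measurement or rescue, because the enzyme also supplies isoprenoids.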